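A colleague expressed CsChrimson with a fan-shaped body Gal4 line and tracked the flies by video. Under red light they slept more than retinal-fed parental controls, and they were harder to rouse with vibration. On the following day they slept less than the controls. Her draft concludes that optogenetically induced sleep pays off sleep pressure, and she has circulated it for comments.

The conclusion is premature, because video and arousal tests do not locate cells. Red light also reaches any ventral nerve cord neurons this driver labels, and they could cause the next day's decrease independently of brain-induced sleep. She should repeat with and without tsh-Gal80, confirming by imaging that cord expression disappears while the target stays labelled. For stimulation and recovery separately, she should subtract the controls' change from baseline from the experimental change and test whether Gal80 alters it. If comparable induction remains but the decrease vanishes, she should not call it homeostatic rebound.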